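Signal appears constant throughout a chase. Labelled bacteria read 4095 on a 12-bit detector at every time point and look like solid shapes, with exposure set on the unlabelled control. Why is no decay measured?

The detector is saturated. A 12-bit image cannot record more than 4095, so the signal could fall severalfold and still give the same reading. Clipping also explains the solid shapes. Setting exposure on the unlabelled control caused this, because settings that make background visible are far too sensitive for labelled cells.

Set the exposure on the brightest labelled sample, usually time zero. Reduce exposure time, illumination or gain until the brightest pixels read about 3000, checking the raw histogram or saturation indicator across several fields. Keep those settings for every time point, and image the unlabelled control the same way, using it only to measure background. If late samples become too dim, take a short and a long camera exposure throughout and scale the unsaturated, background-subtracted values by exposure time.

The existing images cannot be rescued, but fixed slides stored cold and dark can probably be reimaged. Choose fresh fields to avoid bleached areas, and compare the first and last time points before repeating the whole series. Only then can you tell whether the label decays.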